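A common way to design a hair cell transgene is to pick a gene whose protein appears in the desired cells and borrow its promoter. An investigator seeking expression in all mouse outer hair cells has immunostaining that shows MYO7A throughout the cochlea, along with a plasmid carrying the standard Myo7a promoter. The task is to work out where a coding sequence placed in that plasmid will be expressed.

Follow the path from DNA to image. A gene can begin transcription at several sites, each under its own regulation. The resulting proteins share regions, and an antibody against a shared region merges them into one picture. Cloning the DNA around one start site captures only one contribution to that picture. The transgene will therefore miss cells that rely on another start.

The standard Myo7a fragment captures the canonical contribution. That makes it strong in inner hair cells, weak in apical outer hair cells and practically silent in basal outer hair cells. The basal cells still stain, apparently because they use a downstream start, although this origin is inferred.

It follows that reaching all outer hair cells requires different regulatory DNA. One choice is CAG, a floxed stop, the coding sequence and polyA, paired with Gfi1-Cre. Pou4f3 or Myo15 elements are candidates for direct expression. None is guaranteed, so examine the chosen construct at the intended age. Using constant imaging settings, record the positive fraction and the transgene-to-MYO6 intensity ratio for each hair cell type at the apex, middle and base.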